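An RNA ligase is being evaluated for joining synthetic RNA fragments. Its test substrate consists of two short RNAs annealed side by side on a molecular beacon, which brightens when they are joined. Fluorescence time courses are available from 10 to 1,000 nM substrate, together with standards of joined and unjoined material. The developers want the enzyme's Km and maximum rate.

Each ligation replaces one nicked molecule with a sealed one, so v = (dF/dt)/(sealed calibration slope − nicked calibration slope), provided fluorescence F follows immediately. Concentrated beacon can respond late, breaking that equality and understating v. A full-range fit then misleads.

Hence fit v = Vmax[S]/(Km + [S]) below any lag, sampling densely around 10–225 nM even without saturation. A ceiling near 300 nM is only a tentative guide from DNA ligation, so inspect your traces. Before attributing any downturn to inhibition, require that early product amounts from quencher-free substrate also fall on a gel.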